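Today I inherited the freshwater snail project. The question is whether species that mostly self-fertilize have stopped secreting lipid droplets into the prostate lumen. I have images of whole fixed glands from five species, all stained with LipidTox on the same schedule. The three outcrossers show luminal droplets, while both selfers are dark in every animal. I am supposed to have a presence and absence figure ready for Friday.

I cannot yet tell missing droplets from dye that never got inside. The selfers might simply have tighter gland walls, which extra snails would never reveal, so my figure will say unknown.

I will slit more glands, restain, and image next to the slit after checking that secretion remains. A slit outcrosser will control for handling. I also want differential interference contrast views and a chemically unrelated dye. If LipidTox lights up luminal droplets, they are present. I will write absent only if exposed secretion takes neither dye and the unstained views show no similar droplets.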